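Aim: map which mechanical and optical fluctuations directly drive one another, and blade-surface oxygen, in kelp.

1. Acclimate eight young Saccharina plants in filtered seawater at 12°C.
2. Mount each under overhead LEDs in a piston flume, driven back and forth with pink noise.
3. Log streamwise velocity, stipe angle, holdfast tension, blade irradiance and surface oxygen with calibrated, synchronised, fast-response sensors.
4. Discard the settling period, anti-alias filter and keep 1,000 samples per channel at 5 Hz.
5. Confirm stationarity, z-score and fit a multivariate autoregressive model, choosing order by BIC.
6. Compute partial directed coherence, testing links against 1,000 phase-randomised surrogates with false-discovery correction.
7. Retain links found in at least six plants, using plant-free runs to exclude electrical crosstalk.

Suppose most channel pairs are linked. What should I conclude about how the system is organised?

Partial directed coherence identifies direct influence only when a linear, lagged model adequately captures the relevant variables. Here one piston moves everything. Including streamwise velocity accounts for part of that common drive, but blade curvature, twisting and local turbulence remain unmeasured. These can jointly affect tension, light interception and the oxygen boundary layer. Each channel therefore carries information about hidden motion and can predict another without driving it.

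The mechanics add further difficulties. Drag is nonlinear, tension can peak on both strokes, and irradiance depends nonlinearly on orientation. One response can thus stand in for a velocity effect that the model cannot represent, although findings are mixed on whether nonlinearity produces many false links. Force also probably travels along a young stipe well within the 0.2 second sampling interval, making direction ambiguous. Meanwhile, BIC may favour too few lags to capture slower oxygen responses in a 200 second record.

The safeguards do not remove these problems. Independently phase-randomised surrogates represent unrelated signals, whereas the relevant alternative is signals that are related only indirectly. False-discovery correction cannot repair that mismatch, and agreement across six plants can reproduce the same bias. Electrical crosstalk, clock offsets and drift are lesser concerns, given the plant-free runs, synchronisation and stationarity checks. Even a sparse physical chain could therefore yield a dense, repeatable map.

Conclude only that the channels fluctuate together under shared forcing, with their direct connections unresolved. The risk of spurious links is high, and it is quite certain that density alone cannot establish widespread feedback. Before interpreting individual arrows, make two additions. First, pass a simulated sparse system with nonlinear drag, hidden blade motion and sensor noise through the identical analysis to see whether it also appears dense. Second, test key links by intervention, such as modulating the LEDs independently of the piston.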